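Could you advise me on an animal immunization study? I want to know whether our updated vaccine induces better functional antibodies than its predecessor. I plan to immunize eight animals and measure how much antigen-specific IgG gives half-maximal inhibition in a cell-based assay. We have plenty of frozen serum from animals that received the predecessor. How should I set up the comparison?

Most people would thaw the old sera and run them beside the new. That can create or hide a vaccine difference. With a viral-vectored malaria vaccine, identically treated rabbit cohorts can differ two- to threefold in potency per microgram, despite re-analysis. Evidence is limited and other systems remain uncertain, but the precaution applies to yours.

Randomize one batch of animals among the update, the predecessor on its original regimen, and negative controls. Match bleed timing and assay them together. Use frozen sera to check the assay, and compare only the concurrent groups.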